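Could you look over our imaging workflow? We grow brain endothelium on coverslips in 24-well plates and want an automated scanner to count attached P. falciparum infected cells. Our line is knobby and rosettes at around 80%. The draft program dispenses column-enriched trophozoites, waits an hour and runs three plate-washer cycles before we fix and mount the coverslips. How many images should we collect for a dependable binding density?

Start with at least ten preset fields, adding more if patchy binding makes the estimate unstable. First change the loading and washing, though, or there may be nothing to image.

Enriched rosetting parasites aggregate with one another, while unenriched trophozoites arrive inside rosettes that probably mask them. Dispense unpurified, synchronized rings, which reach the monolayer before becoming sticky. Use 5% parasitemia and 1% hematocrit in endothelial medium without heparin, scaling by area from 500 µL per eight-well chamber. Culture overnight at 37°C in 5% CO₂, confirming pigmented trophozoites by smear.

Bypass the washer, since even hand rinsing can break these attachments. Support each coverslip by its edges, cells downward, in warm, bicarbonate-free RPMI, pH 7.2, for 30 minutes. Fix for an hour in 2% glutaraldehyde, stain with Giemsa and scan. Divide total bound infected cells by total imaged area.

Experience differs between laboratories, so pilot both starting stages on your coverslips, including identically washed nonrosetting binders and nonbinders. Verify the bound cells' PfEMP1 variant by immunostaining.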